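Can an organism surrounded by food be underfed? Nematode larvae mature on a standard ration of heat-killed bacteria, yet can arrest after a modest dilution that would be harmless with live food. Heating probably destroys nutrients, leaving little to spare.

Human fibroblasts given labelled galactose reportedly build less of it into lipids when their glucose is cut, probably because galactose alone supports synthesis poorly. In both cases, food remains available while the process of interest falters.

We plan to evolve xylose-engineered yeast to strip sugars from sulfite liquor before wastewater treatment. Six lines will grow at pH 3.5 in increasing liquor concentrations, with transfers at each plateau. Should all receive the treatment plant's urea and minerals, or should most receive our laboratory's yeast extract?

Urea and minerals resemble the reduced ration, and xylose use resembles the adulthood never reached. Yeast takes hexoses, then acetate, then xylose, so cultures that stall early probably undergo no selection for the last step. We could obtain tolerant strains that leave xylose in the effluent.

Choose the second way. Give perhaps four lines 10 g/L yeast extract, keep two on minerals, and restart passages at OD600 0.1 or less, since dense inocula survive without adapting. Unlike the larvae, these cells must eventually work on the poorer diet. Some extract-evolved isolates do consume xylose there, while others barely grow, so screen isolates from every line in concentrated liquor with urea and minerals, ranking by residual xylose and final biomass.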